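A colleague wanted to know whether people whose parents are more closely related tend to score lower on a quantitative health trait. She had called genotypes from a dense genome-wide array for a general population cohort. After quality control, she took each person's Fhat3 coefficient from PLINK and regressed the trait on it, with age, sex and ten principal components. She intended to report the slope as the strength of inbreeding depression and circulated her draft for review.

The covariates are fine, but the predictor should be F_ROH, the fraction of the genome in runs of homozygosity over 1.5 Mb. Inbreeding depression appears to come mostly from rare recessive variants, which long runs make homozygous whether genotyped or not. Fhat3, or F_UNI, also counts chance homozygosity at common SNPs. That measurement error shrinks its slope to about var(F_ROH)/var(F_UNI) of the F_ROH slope. Outbred cohorts suffer most, however large they are.

Within each ancestry and array, keep unpruned, unimputed autosomal SNPs with minor allele frequency of at least 5%, and drop SNPs and people with over 3% missingness. Then run:

`--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`

Divide each person's total run length in kilobases by 3,000,000 and repeat the regression.

Results from different labs are mixed, so she should also put both coefficients in one model. If rare variants are responsible, F_ROH should retain most of the effect.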